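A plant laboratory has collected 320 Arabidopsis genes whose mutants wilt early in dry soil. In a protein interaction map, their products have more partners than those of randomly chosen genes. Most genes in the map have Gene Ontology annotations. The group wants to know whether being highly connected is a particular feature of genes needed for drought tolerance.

A quick comparison would credit drought tolerance with connectivity that may belong to the processes involved. Let c denote a gene's combination of functions, f(c) its frequency in a set, and m(c) its typical degree. The set's expected mean degree is Σ f(c)m(c). Phenotypes concentrate in certain processes, changing f, and processes are wired differently, so m varies. A gap can therefore appear without any drought-specific effect, even in a perfectly screened map.

To cancel this contribution, equalize f. Exact combinations are too rare to match, so approximate them with counts for several dozen broad process terms, omitting electronic and interaction-derived annotations. Sampling term by term fails because each gene brings other terms along.

Instead, draw an equally large set S of annotated network genes outside the annotated drought set D. Compute Σₜ(Dₜ − Sₜ)² from the counts for each term t. Propose random single-gene swaps with the remaining pool, keeping only reductions, until zero or a plateau. Build 1,000 sets independently, and report degree against both matched and unmatched sets. A surviving gap exceeds what these annotations explain.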